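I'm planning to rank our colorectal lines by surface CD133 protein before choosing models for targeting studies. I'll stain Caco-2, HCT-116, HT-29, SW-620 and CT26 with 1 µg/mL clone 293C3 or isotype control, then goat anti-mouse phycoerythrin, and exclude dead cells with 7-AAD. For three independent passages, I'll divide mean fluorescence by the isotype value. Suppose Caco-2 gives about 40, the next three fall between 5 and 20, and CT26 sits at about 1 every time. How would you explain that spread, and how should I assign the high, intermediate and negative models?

Clone 293C3 binds an extracellular epitope of human CD133, so signal requires both the protein and a recognisable epitope. Could recognition vary between lines? Somewhat, though among your four human lines that is unlikely to erase Caco-2's lead. But CT26 is a mouse line, and this antibody isn't expected to recognise mouse CD133. It would read about 1 whether or not it expresses the protein.

So I'd call Caco-2 high and HCT-116, HT-29 and SW-620 intermediate. CT26 serves only as a nonbinding control, and assessing its expression needs an anti-mouse CD133 antibody such as 13A4. For a true negative, use a verified negative human line, ideally PROM1-knockout Caco-2.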